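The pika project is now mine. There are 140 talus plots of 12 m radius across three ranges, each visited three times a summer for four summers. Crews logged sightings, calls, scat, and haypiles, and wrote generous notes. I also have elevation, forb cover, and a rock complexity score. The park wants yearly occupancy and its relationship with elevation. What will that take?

My first impulse is to score any sign as presence. But old scat can look fresh, and a neighbor's call can seem to come from inside the plot. Small error rates accumulate over signs and visits, tending to inflate occupancy and flatten the elevation effect. Separating signs helps little unless I also allow false detections. Dropping scat would sacrifice what is probably my most detectable sign.

1. I'll grade every observation from the notes, using rules fixed beforehand. Confident sightings, fresh mucus-bound scat (stuck, stacked, perched, or clustered), and fresh scat with a fresh haypile on the same visit are unambiguous. Other fresh scat, lone haypiles, and calls are ambiguous. Scat thus supplies both grades. Old sign and calls not clearly inside become zeros.

2. I'll keep binary records by sign, grade, plot, and visit, since counts may fit poorly.

3. Each plot gets one state per summer, z ~ Bernoulli(ψ), with logit(ψ) depending on year and elevation. Each record follows y_s ~ Bernoulli(z·p_s + (1−z)·f_s), with its own true rate p and false rate f. Unambiguous records have f = 0, forcing z = 1. Those confirmed plots are what let me tell the rates apart.

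4. Each sign gets sparse logistic regressions for p and f, perhaps with rock complexity for calls and forb cover for haypiles.

5. I'll fit by MCMC, run posterior predictive checks sign by sign, and report overall detection, 1−∏(1−p_s), and overall false detection, 1−∏(1−f_s).

6. I'll compare occupancy and the elevation slope across refits with all f at zero, pooled signs, and stricter confirmation. The scat-plus-haypile rule rests on expert judgment, so I'll demote it first.

I'm assuming error-free confirmations and independent signs given occupancy. If confirmations are sparse, I'll simplify and vary the priors. Rates differ regionally, so I won't borrow any. Without known occupancy, my comparisons can show sensitivity but cannot prove accuracy.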